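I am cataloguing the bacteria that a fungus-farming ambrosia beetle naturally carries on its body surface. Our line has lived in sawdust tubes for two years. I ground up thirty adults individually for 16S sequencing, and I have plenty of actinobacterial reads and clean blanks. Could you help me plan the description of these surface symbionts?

Two years in tubes is long enough to pick up new residents. Captive fungus-farming ants can carry surface Actinobacteria that their wild counterparts lack, and clean blanks cannot exclude that. Whether your beetles do likewise needs checking. Grinding also mixes surface and gut bacteria.

Preserve adults from several wild galleries on the spot, then sequence dissected cuticle and gut separately. Describe a bacterium as a natural surface associate only if wild cuticles consistently carry it. If well-sampled wild beetles lack it in both tissues, report probable laboratory acquisition. Until then, its status is unknown.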